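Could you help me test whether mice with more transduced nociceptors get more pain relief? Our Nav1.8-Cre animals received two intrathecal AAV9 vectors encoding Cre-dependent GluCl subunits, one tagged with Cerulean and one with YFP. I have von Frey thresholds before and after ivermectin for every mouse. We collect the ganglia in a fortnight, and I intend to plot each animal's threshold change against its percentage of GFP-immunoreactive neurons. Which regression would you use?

Secure the percentages before fitting anything. Tagged GluCl can stain too faintly for reliable counting, and missed neurons could blur a real relationship with behaviour.

Order RNAscope reagents now, including an eGFP probe matching both tags. Score about 300 neurons per animal, calling them positive above the negative-control probe's mean background plus two standard deviations. Give Cre-negative littermates both viruses to estimate leak.

Then fit a linear regression of threshold change on percentage positive, with one point per mouse. Your predictor represents mRNA for either subunit, which does not establish functional channels.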